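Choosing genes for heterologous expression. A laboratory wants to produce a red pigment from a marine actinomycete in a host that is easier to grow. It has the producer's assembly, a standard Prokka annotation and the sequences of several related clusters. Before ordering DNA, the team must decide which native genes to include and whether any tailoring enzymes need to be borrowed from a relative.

Feeding the Prokka file to antiSMASH is convenient, but it can leave a necessary enzyme out of the design. Default Prokka removes coding sequences overlapping predicted RNAs, even doubtful antisense tRNAs, and antiSMASH does not search annotated records for new genes. The team might therefore borrow an enzyme that the producer already encodes.

Instead, submit the unannotated FASTA with `--genefinding-tool prodigal --cb-knownclusters`, and process the relatives likewise. The frequency of such omissions is unknown, so check each apparent absence with tblastn before ordering. Recovered genes still require functional testing.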